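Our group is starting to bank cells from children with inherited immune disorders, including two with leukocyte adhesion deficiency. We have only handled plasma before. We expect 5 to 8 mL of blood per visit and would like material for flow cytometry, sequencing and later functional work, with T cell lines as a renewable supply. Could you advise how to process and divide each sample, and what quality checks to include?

I'd prioritize uncultured cells, because T cell lines drift and have a finite lifespan. Collect 1 to 2 mL in EDTA for a blood count, fresh flow and DNA, and the rest in sodium heparin.

Process the heparin blood the same day, saving plasma and separating PBMCs over Ficoll. Expect roughly 1 to 3 million per mL of blood. Freeze 2 to 5 million per vial in 90% serum with 10% DMSO, cooling at 1°C per minute, and transfer to vapor-phase nitrogen the next day. Keep the granulocyte pellet for extra DNA.

Reserve 0.5 to 1 million PBMCs for a line, using CD3/CD28 beads and IL-2 at 100 IU/mL, and freeze at days 10 to 14. PHA is cheaper and also expands LFA-1-deficient T cells.

For the two children with adhesion deficiency, measure CD18, CD11a and CD11b fresh, adding CD15s for type II or integrin activation for type III. If LFA-1 (CD11a/CD18) is missing, look for rare positive memory T cells, which may be genetic revertants. These can fail to divide with beads or PHA and vanish from lines, so sort and sequence them uncultured, and restain the finished line. Run neutrophil assays within hours, as neutrophils don't survive freezing. These children's high neutrophil counts can contaminate the PBMC layer, so dilute the blood generously and check purity.

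Record processing delay, yield, viability, treatment, transfusions and transplant status, and test lines for mycoplasma and STR identity. Rehearse on healthy adult blood until post-thaw viability consistently exceeds 80%, and bank before transplantation whenever possible.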